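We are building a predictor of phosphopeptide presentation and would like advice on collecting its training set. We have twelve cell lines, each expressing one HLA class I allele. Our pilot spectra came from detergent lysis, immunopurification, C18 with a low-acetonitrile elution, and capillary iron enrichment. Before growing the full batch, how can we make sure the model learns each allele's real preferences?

Your model will learn your preparation's losses as though they were biology. C18 can miss hydrophilic ligands, and weak elution can sacrifice up to about a fifth of the peptides from hydrophobic alleles. Detergents and polymers that come through hide others by suppressing ionization.

Collect the training set using hydrophilic interaction (HILIC) tips, each containing 10 µL polyhydroxyethyl aspartamide. Rinse them and equilibrate in binding solvent, which is 90% acetonitrile with 20 mM ammonium formate at pH 3. Reconstitute samples in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. After loading, pass through 100 µL binding solvent, and recover peptides with 100 µL of 50% acetonitrile/0.2% acetic acid, twice.

Standardize the surrounding steps too. Every lysate needs Benzonase at 100 U/mL plus 2 mM MgCl₂ to prevent DNA blockages. Every dried HILIC eluate needs two rounds of anhydrous 3 M methanolic HCl in a hood, capped at 15 minutes each to minimize side products.

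The benefit is not firmly established, so process one line both ways and compare peptide hydrophobicity distributions before scaling up.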